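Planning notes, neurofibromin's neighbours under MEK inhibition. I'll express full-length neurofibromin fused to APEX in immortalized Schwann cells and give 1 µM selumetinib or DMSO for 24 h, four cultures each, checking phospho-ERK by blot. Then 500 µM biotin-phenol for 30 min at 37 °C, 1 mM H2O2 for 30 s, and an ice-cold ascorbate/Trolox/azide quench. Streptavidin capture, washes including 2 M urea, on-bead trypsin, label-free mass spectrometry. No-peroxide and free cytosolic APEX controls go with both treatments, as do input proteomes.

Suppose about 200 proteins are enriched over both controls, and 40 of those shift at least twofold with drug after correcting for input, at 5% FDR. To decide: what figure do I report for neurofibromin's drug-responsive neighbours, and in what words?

The signal begins wherever the fusion sits. APEX adds about 27 kDa to a 320 kDa protein and could disturb its targeting, but all native domains remain, and nothing given suggests displacement. A fusion merely adrift in the cytosol would largely cancel against free APEX, and the same tag is present in both treatments. Subtler displacement remains possible, which justifies naming the fusion and comparing its distribution with endogenous neurofibromin, without discounting the result.

Short-lived radicals then label exposed tyrosines within roughly tens of nanometres. Quenching stops labelling, urea removes many passengers, and no-peroxide controls account for endogenous biotin and bead binding. Biotinylated peptides mostly stay on the beads, but the remaining peptides quantify each protein. Selumetinib could alter protein abundance or overall labelling. Input correction handles the former, while free APEX and bait recovery would reveal the latter. With about 160 neighbours not meeting the threshold, a large global shift is unlikely.

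The figure to report is 40: “Of approximately 200 proteins enriched near neurofibromin–APEX in immortalized Schwann cells, 40 (about 20%) changed at least twofold in input-corrected proximity labelling after 24 h of 1 µM selumetinib (5% FDR, four cultures per treatment).” This describes proximity without claiming direct binding.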